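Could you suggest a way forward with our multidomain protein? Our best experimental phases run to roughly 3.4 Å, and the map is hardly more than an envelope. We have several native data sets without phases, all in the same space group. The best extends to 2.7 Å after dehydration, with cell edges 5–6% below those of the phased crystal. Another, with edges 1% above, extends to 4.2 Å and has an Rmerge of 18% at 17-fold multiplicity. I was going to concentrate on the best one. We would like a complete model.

Your best crystal should give the final model, but I would use the 4.2 Å set first, for cross-crystal averaging. Averaging needs matching density and a nearly correct operator. Shrinkage as large as yours can accompany twisted domains, which refining one rigid operator will never superimpose.

Begin by ranking all your natives by cell difference from the phased crystal. Take a close one, since 1–2% can be enough, but pass over any that is truly isomorphous, as it adds little. Do not reject a set for its Rmerge, which climbs with multiplicity. Look at outer-shell I/σ and at Rpim ≈ Rmerge/√(multiplicity − 1), which for yours is 4.5%.

Next, apply density modification to the experimental map, put in whatever helices you can and draw a mask around them. Make the indexing consistent, and give DMMULTI only amplitudes and sigmas for the partner. Start the molecule in the same orientation and position relative to the symmetry axes, and let the operator refine.

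You should be looking for joined-up density and fresh secondary structure, enough to identify domains and roughly dock homologues. Side chains will probably be missing, and one domain may stay weak.

Now turn to the 2.7 Å data. Extract the averaged density of each domain and run molecular replacement with the separate pieces. Density can find a domain that rough coordinates miss. If a piece searches badly, suspect a hinge within it. Keep a top hit with a Z-score around 6 if it adjoins a securely placed domain, then phase from the solutions together. Commit to building only when all the domains are interpretable, and confirm with Rfree.

This order rests on slender evidence, so treat the percentages loosely and compare maps from both partners if unsure. With a rigid molecule, or reliable masks and operators for each domain, the dehydrated crystal would be a valuable averaging partner.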